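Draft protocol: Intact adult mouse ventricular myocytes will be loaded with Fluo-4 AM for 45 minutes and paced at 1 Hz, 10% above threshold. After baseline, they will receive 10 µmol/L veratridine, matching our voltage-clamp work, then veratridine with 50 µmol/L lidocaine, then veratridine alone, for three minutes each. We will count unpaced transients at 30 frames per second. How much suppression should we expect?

Comments: Matching the concentration between two preparations does not match the severity when only one of them can store up the effects. Where nothing resets the system between repetitions, a minor disturbance can suffice, and a major one can carry it beyond recovery.

Whole-cell clamp provides that reset by imposing voltage and washing out sodium. In these paced cells, sodium probably gains on every beat and brings calcium up with it. Expect overload and hypercontracture, with no interpretable suppression. Lidocaine may appear inactive, or the count may fall simply because the cells are dying.

The drafted dose is about 500 times the 20 nmol/L that can already cause unpaced transients within minutes. Since damage from higher doses is irreversible, and the low figure is only approximate, revise as follows.

1. Pilot veratridine near 20 nmol/L in cells with stable transients and no unpaced events.
2. Record the last 50 seconds of each period continuously, and count peaks that coincide with no stimulus.
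3. Use less if cells move toward hypercontracture, and slightly more if they remain regular, until events are sustained and cells survive the full sequence.
4. Test lidocaine at that dose. The count should fall, perhaps only partly, and should rise again when lidocaine is removed.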